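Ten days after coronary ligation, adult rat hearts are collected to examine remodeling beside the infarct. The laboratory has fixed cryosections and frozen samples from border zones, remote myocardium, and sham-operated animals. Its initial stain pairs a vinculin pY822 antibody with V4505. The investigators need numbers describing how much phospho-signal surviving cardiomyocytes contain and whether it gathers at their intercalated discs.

Let a pixel contain an amount U of unphosphorylated vinculin and an amount P of the pY822 form. After background subtraction, a specific phospho-antibody gives G = aP. The total antibody gives T = b(U + vP), where a and b are brightness constants and v is its relative ability to detect the modified form.

Only when v equals one is G/T reliably proportional to P/(U + P). As v approaches zero, the ratio compares separate pools, and a spot containing only P disappears from any mask drawn on T.

In fixed developing mouse heart, V4505 and V9131 behave this way, missing the predominantly cytoplasmic pY822 puncta. The evidence is qualitative, and the proposed conformational explanation is unproven. For rat tissue, v must therefore be treated as unknown. Since G does not contain v, the procedure should rest on G.

1. Draw regions without using T. Stain alpha-actinin for surviving myocytes and N-cadherin for discs. This matters most, because signal excluded here is lost from every calculation.

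2. Image entire cells in thin confocal planes at high magnification, inspecting each channel separately and merged.

3. Verify G by eliminating its epitope. Y822F tissue is the strongest control, but for rats, phosphatase treatment plus a second phospho-antibody is the practical, weaker option. Then examine whether V4505 labels the verified structures.

4. Fix thresholds using negative controls, and calculate abundance as mean G across the full myocyte area.

5. Calculate enrichment as E = mean G at discs / mean G in cytoplasm. Values above one indicate concentration at discs.

6. Check regional trends using phospho-to-total band ratios on denaturing immunoblots.

One to two weeks after infarction, expect border-zone signal to rise in the cytoplasm and also gather at discs, while uninjured adult muscle stays dim. That junctional pattern should not be extrapolated to normal development.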